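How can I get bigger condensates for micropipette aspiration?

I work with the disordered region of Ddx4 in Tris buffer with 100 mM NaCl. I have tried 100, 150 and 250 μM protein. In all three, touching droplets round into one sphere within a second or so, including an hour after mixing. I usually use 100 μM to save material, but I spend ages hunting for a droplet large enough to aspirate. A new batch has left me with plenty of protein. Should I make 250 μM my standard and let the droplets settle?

Yes, use 250 μM. The equilibrium fraction of the volume occupied by droplets is (C − Csat)/(Cdense − Csat), where C is total protein, Csat is the saturation concentration and Cdense is the concentration inside the droplets. Raising C gives you more dense phase to collect.

Adding protein can backfire with sticky, aggregation-prone domains, particularly when powder is dissolved straight into low-salt buffer. Concentrated samples of that kind can stall as tiny droplets that touch without merging. Yours merge in about a second at the very concentration you plan to use, and still do so after an hour. They are not stalled, so you have no reason to search at lower concentrations.

Prepare the sample in your usual buffer, place it on a passivated coverslip and protect it from evaporation. Let the droplets settle and coalesce until some are comfortably wider than the pipette opening, then aspirate within the hour you have already covered. Keep salt and temperature constant between sessions, since both affect how much dense phase forms.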